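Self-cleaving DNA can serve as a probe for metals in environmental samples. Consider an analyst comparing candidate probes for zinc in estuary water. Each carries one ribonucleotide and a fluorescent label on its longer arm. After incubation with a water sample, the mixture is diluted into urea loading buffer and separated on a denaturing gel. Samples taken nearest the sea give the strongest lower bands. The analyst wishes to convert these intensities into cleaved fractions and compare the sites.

A lower band forms whenever some molecules travel faster than the extended, full-length strand. They may be shorter, or merely more compact. Given cations, certain guanine-rich DNAs fold, probably into quadruplexes, even in 7 M urea, and can run as though they had lost a dozen or so nucleotides. The seaward trend could thus reflect salinity.

Prepare the samples so that mobility reports length. First, add EDTA in twofold excess over all divalent metals, counting the water's own magnesium and calcium. This also limits RNA hydrolysis on heating. Second, precipitate with ethanol and wash with 70% ethanol, because sodium escapes chelation and can support folding by itself. Third, take up the DNA in 7 M urea and EDTA without added salt. Potassium, ammonium and lithium are not safe substitutes. Fourth, once the gel is ready, heat for five minutes at 90 °C and load immediately.

Timing matters greatly. In salty loading buffer, a substantial share of a susceptible strand can refold within minutes of cooling, and most within an hour. The fold may also withstand the temperature of a warm gel.

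Next, establish what the band contains. A probe labelled differently on each side of the cleavage site gives two separately labelled fragments when cut, but one doubly labelled fast band when folded. Intact material returns to the full-length position when eluted, heated without salt and promptly rerun beside markers. An all-DNA version, handled in the original way, reveals any fast band that owes nothing to RNA cleavage. These checks matter because evidence for the artifact is narrow, and neither guanine runs nor metal dependence identifies it.

Only then calculate the cleaved fraction as product intensity divided by the sum of product and full-length intensities. If the candidates mostly fold without cleaving, repeat their selection from an early pool with this preparation.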